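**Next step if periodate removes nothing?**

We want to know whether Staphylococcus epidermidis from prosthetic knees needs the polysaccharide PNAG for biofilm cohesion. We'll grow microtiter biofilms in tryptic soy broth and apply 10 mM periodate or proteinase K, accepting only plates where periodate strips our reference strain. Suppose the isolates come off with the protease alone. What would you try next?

**Best answer**

Most people would blame stale periodate, but your acceptance rule excludes a dead reagent. I'm more interested in the gap between reacting with a substance and taking it apart. When a test relies on the first to bring about the second, it may succeed in one sample and fail in another that needs the same substance.

Periodate can clear a reference biofilm while leaving other PNAG-dependent ones in place, probably because it opens rings and spares the backbone. You could end up declaring your knee isolates PNAG-independent when they need both components.

Neither surviving periodate nor yielding to protease rules out a structural role for PNAG. Try dispersin B next, since it cuts that polymer directly. Give fresh, washed wells 20 µg/ml for 30 minutes at 30°C, stain with crystal violet, and compare with buffer alone. Removal beyond replicate variation makes your protease-sensitive biofilms mixed. If they stay, and an anti-PNAG dot blot is negative, call them protein-dependent and PNAG-independent. Not every lab encounters this resistance, so keep periodate on the same plate to see whether yours does.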